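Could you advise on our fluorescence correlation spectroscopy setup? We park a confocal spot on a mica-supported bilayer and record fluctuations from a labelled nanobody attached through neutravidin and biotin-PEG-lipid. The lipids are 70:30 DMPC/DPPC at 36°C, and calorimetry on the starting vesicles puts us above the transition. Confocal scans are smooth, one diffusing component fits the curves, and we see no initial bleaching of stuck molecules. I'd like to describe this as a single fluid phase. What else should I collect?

Collect atomic force micrographs before and after coupling. Your calorimetry was done without neutravidin, and binding it this near the transition may generate gel nanodomains. A confocal spot averages over structures that small. Molecules detouring around them can remain mobile and still fit one component, just as they would give full photobleaching recovery.

Hold the liquid cell at 36°C, capture a 3 µm field, add protein exactly as for spectroscopy, and look again in an hour. Should islands develop, cycle the temperature to see whether they disappear and re-form, and inspect protein-coated DMPC for similar clumps.

Then record correlation curves at 70%, 80%, 90% and 100% DMPC, keeping mica, anchors, coverage and temperature alike. Use D = w²/(4τ), with w the calibrated beam waist and τ the diffusion time. Replicate carefully, since obstacles may slow diffusion only modestly. If your mixture falls below the plateau, switch to one well within it.

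Support for this effect is narrow and the gel interpretation is indirect, so let your own images decide.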